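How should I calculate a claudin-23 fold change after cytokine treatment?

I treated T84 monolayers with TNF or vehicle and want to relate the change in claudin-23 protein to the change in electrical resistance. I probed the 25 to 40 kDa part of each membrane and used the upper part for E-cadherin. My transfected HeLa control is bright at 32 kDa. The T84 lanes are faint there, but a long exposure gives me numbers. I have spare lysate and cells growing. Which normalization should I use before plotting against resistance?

Normalize to total protein, but first establish which band is claudin-23, because it may be on the piece you used for E-cadherin. In T84 cells the endogenous protein can run at about 130 kDa, probably as an assembly that withstands SDS. Your HeLa lane shows that the antibody recognizes the protein, but cannot locate the native form. Your present numbers could be background.

1. Rerun the samples with a gel and transfer suitable for about 15 to 250 kDa. Probe the intact membrane and image all of it.
2. Include T84 cells carrying a non-silencing control and two independent claudin-23 shRNAs, or use a knockout with its parental control. This comparison matters most. Bands that fade with depletion count, wherever they sit. A band unchanged by effective depletion is probably nonspecific, even at exactly 32 kDa.
3. Confirm that junctional immunostaining also fades. If cross-reactivity is untested, check claudin-null cells expressing individual claudins.
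4. Use cultures matched for confluence and differentiation. Claudin-23 rises as intestinal cells mature, which could mimic a treatment effect.
5. On an unsaturated image, subtract local background from each validated band and divide by that lane's total protein. If several bands validate, track each one.
6. For each independent experiment, calculate fold change = normalized TNF signal / normalized vehicle signal. Plot this against the resistance ratio from the same cultures.
7. Keep lysis, reduction and heating constant, and report them with the observed masses.

If you validate a band at 130 kDa, then 130/32 suggests roughly four subunits. That does not prove a tetramer, since other claudins could be present and membrane proteins often migrate oddly. Call it a knockdown-sensitive band consistent with an SDS-stable oligomer. Its position has not been established across antibodies or preparation methods, so rely on step 2 to confirm it in your hands.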